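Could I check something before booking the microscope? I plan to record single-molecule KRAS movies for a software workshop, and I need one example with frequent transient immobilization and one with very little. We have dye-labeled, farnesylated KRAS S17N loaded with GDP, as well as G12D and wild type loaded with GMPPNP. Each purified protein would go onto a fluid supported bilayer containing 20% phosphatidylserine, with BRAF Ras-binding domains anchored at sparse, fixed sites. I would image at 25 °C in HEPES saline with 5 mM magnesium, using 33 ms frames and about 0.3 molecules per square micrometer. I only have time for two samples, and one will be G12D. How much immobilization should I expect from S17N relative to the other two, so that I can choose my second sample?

We need the two samples to differ in binding to the anchored BRAF domains, which depends mainly on nucleotide state. G12D and wild type both carry GMPPNP, so both should bind well. The hydrolysis defect that distinguishes G12D in cells gives it no advantage here. S17N with GDP should bind far more weakly.

Could S17N stop anyway? Its dominant-negative behavior comes from trapping exchange factors, and we have none. Phosphatidylserine will attract the basic KRAS tail, but fluid lipids should leave it mobile. S17N does bind magnesium and nucleotide less well, so we might worry about sticky, nucleotide-free protein, but GDP loading, 5 mM magnesium and 25 °C all work in our favor.

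Could we mistake free diffusion for a pause? Assuming a diffusion coefficient of 1 µm²/s, a typical step is √(4 × 1 × 0.033) ≈ 0.36 µm per frame. Even fivefold slower diffusion gives 0.36/√5 ≈ 0.16 µm, well above an assumed localization error of 0.03 µm. Molecules are spaced roughly 1/√0.3 ≈ 1.8 µm apart, so tracking mix-ups should be occasional.

We could also lose the contrast if G12D pauses were too brief to see. Assuming a bound lifetime of 0.3 s, reasonable for active Ras on a RAF domain, we get 0.3/0.033 ≈ 9 frames. Severalfold shorter pauses would be harder to catch, but choosing wild type would not help with that.

We should book G12D and S17N-GDP. We can be quite confident that S17N will show very little immobilization, close to the nonspecific background, while G12D and wild type would both pause much more often, at absolute rates that depend on the density of BRAF sites.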